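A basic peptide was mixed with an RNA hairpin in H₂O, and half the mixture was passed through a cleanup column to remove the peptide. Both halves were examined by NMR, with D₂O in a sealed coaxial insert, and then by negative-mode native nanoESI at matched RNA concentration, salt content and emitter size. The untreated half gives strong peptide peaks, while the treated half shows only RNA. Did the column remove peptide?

Begin with how a peak arises. In the linear range, the tallest peptide peak has signal-to-noise S = kcf, where c is concentration, k is the response relative to noise, and f is the fraction of the peptide's signal in that peak. For two samples, it follows that

c₂/c₁ = (S₂/S₁) × (k₁f₁)/(k₂f₂).

A vanished peak therefore implies depletion provided that kf has not collapsed. Such a collapse can occur in negative mode when the sprayed solution contains D₂O. Sodium adducts apparently divide the peptide signal among many peaks, lowering f, while RNA remains visible. That circumstance would call for a matched H₂O run.

Here the D₂O was sealed inside the insert and never touched either sample. Both were sprayed from H₂O under matched conditions, and the untreated half shows that this peptide is readily detected beside this RNA.

The ordinary comparison thus holds. Take S = 3 as the detection threshold, so that c₂/c₁ is roughly below 3/S₁. Since response need not be linear, spike known amounts of peptide into the treated half if a firm limit is needed. Report that the column depleted the peptide to below detection.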